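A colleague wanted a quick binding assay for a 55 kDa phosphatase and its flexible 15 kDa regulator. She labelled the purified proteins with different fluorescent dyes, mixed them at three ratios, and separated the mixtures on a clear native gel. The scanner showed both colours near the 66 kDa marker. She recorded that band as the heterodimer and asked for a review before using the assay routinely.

Add lanes containing each labelled protein alone, at several concentrations, and a heterodimer whose composition has been independently confirmed. Name the band by comparison with those lanes. Overlapping colours near the expected mass can deceive, because a disordered regulator may self-associate and settle beside free phosphatase while the bound pair travels much more slowly. If the regulator reaches that spot unaccompanied, the overlap cannot establish binding. A membrane-bound version would also need standards in matching detergent and lipid. Not every laboratory sees such behaviour, so let your added lanes decide.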